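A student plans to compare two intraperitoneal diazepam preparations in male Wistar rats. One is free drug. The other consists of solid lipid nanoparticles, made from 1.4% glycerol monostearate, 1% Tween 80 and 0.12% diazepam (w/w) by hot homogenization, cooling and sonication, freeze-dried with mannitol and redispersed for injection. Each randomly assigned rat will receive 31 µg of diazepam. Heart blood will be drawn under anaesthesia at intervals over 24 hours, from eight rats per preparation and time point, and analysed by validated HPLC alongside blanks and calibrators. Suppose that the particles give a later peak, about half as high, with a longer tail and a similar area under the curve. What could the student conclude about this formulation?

The particles were freeze-dried and redispersed before injection, a step that can cause aggregation or rearrange the lipid and push drug to the surface. Mannitol tends to crystallise and does not always protect fully, so it is reasonable to ask whether the rats would receive a preparation that dumps its diazepam at once.

For that to undermine the conclusion, a large share of the dose would have to be immediately available. Free diazepam is absorbed quickly from the peritoneal cavity, so a large burst would give an early, high peak resembling that of the free drug. The supposed result is a later peak of half the height, followed by a longer tail. Damage of this kind would narrow the difference between the groups and could not create it. The profile also comes from the dried and redispersed material itself, so any effect of drying is already included. A small initial burst remains possible, but it does not alter the reading.

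The student can conclude that this formulation slows and prolongs the delivery of diazepam to the circulation after intraperitoneal injection in male Wistar rats, as expected of a sustained-release preparation. The later, lower peak indicates slower absorption, and the longer tail fits continued entry of drug from a depot after most of the free dose would have been absorbed. The similar area under the curve at the same 31 µg dose indicates a relative bioavailability near 100%, so the lower peak is not explained by drug being lost or left unabsorbed.

Random assignment and eight rats per preparation at each time point provide a sound basis for comparing the mean curves, with each animal contributing one sample. The formulation gives about the same total exposure as free diazepam, spread over a longer period and with the peak concentration roughly halved.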